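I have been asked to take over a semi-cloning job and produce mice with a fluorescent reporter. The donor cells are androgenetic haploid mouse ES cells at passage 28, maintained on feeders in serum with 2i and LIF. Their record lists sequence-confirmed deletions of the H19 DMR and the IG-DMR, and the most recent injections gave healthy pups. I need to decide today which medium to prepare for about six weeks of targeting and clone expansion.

My first thought is whether six more weeks of culture could spoil these cells as donors. That happens when a line relies on methylation at its paternal H19 and IG regions. The marks are lost in 2i, and they also fade in serum when a Src inhibitor replaces the MEK inhibitor. For a new line with intact regions, I would use the Src and GSK3 inhibitors with LIF from plating and withdraw serum after one or two passages.

In this line, both regions are deleted. The deletions stand in for the silencing effect of paternal methylation, and no medium can undo them. There is no methylation left to protect at those sites, and nothing there for bisulfite sequencing to read.

I will prepare the established serum, 2i and LIF medium and target the reporter as usual. I will sort for haploid cells regularly, verify the insertion and both deletions in the chosen clones, and check their karyotypes before injection. Changing the medium would add work without a clear benefit.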